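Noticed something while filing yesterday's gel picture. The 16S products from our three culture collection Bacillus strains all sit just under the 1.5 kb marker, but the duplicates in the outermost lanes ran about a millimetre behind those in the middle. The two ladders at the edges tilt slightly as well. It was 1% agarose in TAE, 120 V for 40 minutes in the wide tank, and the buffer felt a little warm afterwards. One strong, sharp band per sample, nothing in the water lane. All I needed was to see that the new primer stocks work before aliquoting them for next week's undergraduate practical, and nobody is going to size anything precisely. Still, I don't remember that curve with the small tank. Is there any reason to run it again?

No, there's no reason to repeat it. A single strong band of the expected size from each strain, with a clean water lane, shows that the primers work, so go ahead and aliquot them.

The curve is ordinary gel smiling. The middle gets warmer than the edges and runs slightly faster, which tends to show more in a wide tank and explains the tilted ladders too. For straighter bands in the practical, try 90 to 100 V for about 50 minutes in fresh TAE.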